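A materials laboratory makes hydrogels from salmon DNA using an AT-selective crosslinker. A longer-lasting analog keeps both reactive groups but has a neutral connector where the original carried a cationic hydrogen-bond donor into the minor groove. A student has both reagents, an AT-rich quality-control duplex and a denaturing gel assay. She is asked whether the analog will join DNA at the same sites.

**1. Must AT-rich sites remain at least slightly preferred?**

No. The donor is attracted to the electronegative AT-rich groove and clashes with guanine amino groups. Removing it can weaken the old site while opening GC sites, leaving the scaffold's own preferences to decide. A fully reactive analog could therefore almost fail on the quality-control duplex.

**2. What should she measure?**

She should test both reagents, under matching conditions, on single-site duplexes with single and double GC substitutions at central, reacting and flanking positions. Each exposure should leave that reagent's best substrate unsaturated. She should divide crosslinked intensity by crosslinked plus uncrosslinked intensity, then rank duplexes within each reagent, because effective doses differ.

**3. When can she say that they target the same sites?**

Their rankings must agree, including on duplexes the original rejects, and cleavage mapping must identify the same reacting bases. The intact duplex's added mass should also fit, although mass cannot separate isomers. Reversal has only slender experimental support, so her panel must settle whether it happens here.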